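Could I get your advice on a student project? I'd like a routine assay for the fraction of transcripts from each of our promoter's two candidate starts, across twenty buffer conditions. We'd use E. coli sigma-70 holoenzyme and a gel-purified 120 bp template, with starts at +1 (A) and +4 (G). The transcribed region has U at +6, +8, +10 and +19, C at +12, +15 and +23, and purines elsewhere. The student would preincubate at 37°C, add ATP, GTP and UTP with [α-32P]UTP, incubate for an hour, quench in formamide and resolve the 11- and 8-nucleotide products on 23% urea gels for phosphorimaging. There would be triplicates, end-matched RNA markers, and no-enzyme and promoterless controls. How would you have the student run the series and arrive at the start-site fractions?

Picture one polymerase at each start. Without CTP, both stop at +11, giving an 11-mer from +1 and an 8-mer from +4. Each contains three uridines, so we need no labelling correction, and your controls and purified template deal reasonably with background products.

What if that stop leaks, through trace CTP or misincorporation? A +4 transcript passing +12 halts before +15, making another 11-mer with three uridines and inflating the +1 share.

It needs both enzyme and promoter, so both negative controls stay blank. Markers confirm its length without establishing its start, and triplicates repeat the error.

We need its 5′ end. In each buffer, have the student run a parallel reaction with [γ-32P]GTP, which labels only +4 RNA, and measure its long-to-short ratio, r. From the UTP-labelled long and short signals, L and S, calculate the +1 fraction as (L − rS)/(L + S), assuming similar turnover and negligible longer products.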